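A bulk cholesterol assay is meant to confirm that depleted red blood cells have been restored once the lipid is added back. It can read normal while cholesterol-rich patches at the cell rim remain absent and the cells still struggle through filters. Why the patches stay away is unknown, but the assay reports only quantity.

Recovery generally has several requirements. A test of the most easily met will declare success too often, and may steer troubleshooting away from the treatment that did the harm.

**Worked case**

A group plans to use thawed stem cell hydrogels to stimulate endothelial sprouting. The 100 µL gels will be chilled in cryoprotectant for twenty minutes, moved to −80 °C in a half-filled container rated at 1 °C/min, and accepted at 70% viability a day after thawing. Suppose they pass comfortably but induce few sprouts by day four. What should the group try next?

Viability here resembles cholesterol content, in showing that the necessary material is present. Sprouting, like filtration, needs that material to perform. Trusting the pass would overrate the gels and cast suspicion on the sprouting assay. The comparison is imperfect in one respect: the red cells' defect can be imaged at once, whereas freezing injury can take days to appear. The group must therefore look later as well as differently.

The injury takes the form of diminished secretion, stalled growth and delayed death, probably because cooling was too rapid. A rating does not exclude this, since nominally equivalent containers differ as much as about threefold in cooling time, and load matters too.

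The next experiment is to log a dummy vial through the entire procedure, including chilling and the half load, about four times. If −10 to −40 °C takes much less than 30 minutes, add insulation or thermal mass and repeat. With the arrangement fixed, test pilot gels against unfrozen ones at 24 and 96 hours for VEGF, total cells and dead fraction.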